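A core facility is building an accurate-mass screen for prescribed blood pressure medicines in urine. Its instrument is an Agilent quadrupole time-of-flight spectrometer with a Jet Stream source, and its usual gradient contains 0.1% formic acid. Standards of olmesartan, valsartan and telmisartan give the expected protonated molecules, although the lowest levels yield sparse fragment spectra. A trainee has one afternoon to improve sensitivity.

**Question 1. Which change deserves the afternoon?**

The trainee should replace the acid with 1 mM ammonium fluoride. With Jet Stream ionization, most sartans can give roughly tenfold more [M+H]+ signal, so the customary eluent may forfeit about 90% of what is attainable. The additive acts where ions form, which makes it relevant to a time-of-flight analyzer too.

**Question 2. How should the benefit be measured?**

Run replicate standards in both eluents, dilute enough to stay linear after a rise of tenfold or more, because saturation conceals the difference. Flush well at the changeover, allow for moving peaks, and examine both polarities. For each drug, gain equals mean area with fluoride divided by mean area with acid. Then confirm better signal-to-noise and check urine extracts separately. The expected size comes from narrow experience, so this instrument needs its own measurement.

**Question 3. Will every compound in the facility's library benefit equally?**

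No, the effect depends on compound class. Phenoxy herbicides and perfluorinated acids detected as [M−H]− should change by only a few tens of percent, and no comparable gain is established for bases or neutrals.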